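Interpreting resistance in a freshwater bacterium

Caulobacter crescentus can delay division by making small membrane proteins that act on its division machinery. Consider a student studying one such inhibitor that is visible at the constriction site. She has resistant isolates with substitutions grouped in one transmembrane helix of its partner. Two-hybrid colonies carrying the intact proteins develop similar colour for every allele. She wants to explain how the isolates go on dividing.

A two-hybrid signal reports that overproduced proteins associate in a reporter host, which does not guarantee recruitment in their own cell. A helix substitution can therefore abolish recruitment without visibly changing the colour. How commonly this happens is unknown, and each pair needs its own test.

The first test is microscopy. With each substitution at the native locus, label the inhibitor and an independent division protein, and determine what fraction of division sites contain inhibitor. Intact sites without inhibitor indicate a recruitment defect if the fusion remains whole and comparably abundant.

The second test narrows the binding probe. Use truncations or domain swaps to identify a stable region sufficient for localization, regardless of its effect on growth. If one exists, compare it with the intact inhibitor against each partner allele by two-hybrid assay, then confirm by co-immunoprecipitation from Caulobacter.

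Cell length without inhibitor provides a secondary check. Normal length, lost localization and weaker binding by the region together support impaired recruitment. Short cells or continued recruitment call for investigating activation or tolerance, since activating mutations can also confer resistance.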